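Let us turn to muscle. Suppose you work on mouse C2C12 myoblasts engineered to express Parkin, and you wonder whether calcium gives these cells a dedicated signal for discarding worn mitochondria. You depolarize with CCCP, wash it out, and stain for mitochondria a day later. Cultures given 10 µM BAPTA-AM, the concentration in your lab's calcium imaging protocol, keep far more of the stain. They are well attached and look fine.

An autophagy specialist would notice where that concentration came from. An imaging protocol tells you that a dose buffers calcium, but says nothing about whether the cells can still degrade cargo. Ten micromolar can shut down much of general autophagy, and then mitochondria linger whether or not a dedicated signal exists.

So let autophagic flux pick your dose. Set up vehicle and 2.5, 5 and 10 µM, each with and without CCCP, loaded just as in your clearance experiment. Give one well of each pair 200 nM bafilomycin A1 for about two hours. Blot for LC3, correct for loading, and subtract the untreated partner's LC3-II from the bafilomycin well's. You need that difference because a strong band alone can mean either more production or less destruction.

Now score clearance at a dose where the difference resembles vehicle. Five micromolar is a sensible guess, but it comes from one human cell line, and mouse myoblasts may differ. If mitochondria persist only where flux falls, this chelator cannot demonstrate your dedicated signal.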